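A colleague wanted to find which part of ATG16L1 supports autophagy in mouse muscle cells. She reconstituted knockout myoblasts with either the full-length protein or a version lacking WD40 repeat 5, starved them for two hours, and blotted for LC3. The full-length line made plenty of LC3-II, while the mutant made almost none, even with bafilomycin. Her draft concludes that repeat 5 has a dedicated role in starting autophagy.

That conclusion is premature. Losing any one repeat breaks the closed propeller, which can abolish lipidation and prevent FIP200 binding at an intact site elsewhere. Removing the entire domain does less damage, so she should add that construct at matched expression. If it outperforms hers, she should suspect interference from the remnant. She should sample through 12 hours, with and without bafilomycin, and measure unstimulated protein turnover separately, since even domain removal can delay induction by hours and suppress basal degradation. Evidence is limited and labs disagree, so her myoblasts need this direct check.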